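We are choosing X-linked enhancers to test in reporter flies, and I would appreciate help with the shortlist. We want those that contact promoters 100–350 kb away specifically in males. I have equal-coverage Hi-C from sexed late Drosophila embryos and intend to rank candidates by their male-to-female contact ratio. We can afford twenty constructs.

Correct the distance background before ranking. The male X has no paired homolog and apparently bends more freely, which could inflate your longer-range ratios without any enhancer regulation. Divide each contact by the median for the same separation and chromatin state on that sex's own X, then take the ratio. Also simulate the X paired and unpaired, holding states fixed and letting the chains refold, and favour candidates whose gain exceeds that prediction. Phased female reads would miss the refolding. The evidence is one model, so check for similar background flattening in inactive regions.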